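Put enough of anything into a solution, and you can no longer count on it to be a bystander.

Consider a lymph vessel pulsing in a dish. You replace some of its glucose with sorbitol, keeping the total dissolved material equal, and the pulse slows, possibly because the tissue metabolises sorbitol. Your supposedly normal baseline is already inhibited.

Or consider a membrane protein kept soluble by detergent. That detergent can break one of the protein's contacts with its heme pigment, perhaps by pulling subunits apart, and you count too few. These mechanisms differ, but each time something added for convenience has altered the measurement.

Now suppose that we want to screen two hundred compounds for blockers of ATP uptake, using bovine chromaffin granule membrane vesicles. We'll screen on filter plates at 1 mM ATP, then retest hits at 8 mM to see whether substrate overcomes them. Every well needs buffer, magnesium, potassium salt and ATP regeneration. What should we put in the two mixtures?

You'll be tempted to use one familiar saline throughout. Its chloride then becomes our sorbitol or detergent, and the drug-free wells become our damaged baseline. Above 50 mM chloride, the first screen would have almost no uptake to block, and we'd miss real inhibitors.

With sorbitol, you find a substitute. Here a little chloride helps, and you simply have to know that the best amount rises with ATP, because nobody can yet explain it. Tune for the screen, and the retest will be underactivated. And don't try rescuing a high-chloride assay with nigericin, since lost membrane potential isn't the trouble.

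For the screen, start with 5 mM chloride and 5 mM magnesium acetate. For the retest, titrate again, expecting a peak around 10–20 mM. Confirm both against concanamycin blanks. Buffer with HEPES, balance with potassium acetate and regenerate with creatine phosphate and creatine kinase, because phosphate, sulfate and phosphoenolpyruvate would put an inhibitor in every well.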